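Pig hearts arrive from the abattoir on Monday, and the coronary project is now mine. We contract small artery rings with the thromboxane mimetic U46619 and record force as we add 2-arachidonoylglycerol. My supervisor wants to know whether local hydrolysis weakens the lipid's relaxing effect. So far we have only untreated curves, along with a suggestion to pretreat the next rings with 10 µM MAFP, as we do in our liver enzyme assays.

Liver extracts never had to hold a contraction. If MAFP slackens my rings, I could mistake that for protection of the lipid. In rat mesenteric arteries it reportedly does so above 30 nM, roughly 300 times below the suggested concentration. That limit is loosely established, and pig coronaries under U46619 may tolerate more, so I need my own check. I will try 30 nM for 40 minutes, giving covalent binding time to work. First, contracted rings get MAFP alone or vehicle for an entire curve's length. Any drug-related sag means using less.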